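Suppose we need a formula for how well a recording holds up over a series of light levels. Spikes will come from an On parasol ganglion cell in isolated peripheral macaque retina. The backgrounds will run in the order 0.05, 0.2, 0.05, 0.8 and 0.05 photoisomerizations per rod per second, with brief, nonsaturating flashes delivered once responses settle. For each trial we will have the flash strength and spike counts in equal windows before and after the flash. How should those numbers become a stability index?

Most people would divide the last block's gain by the first block's, and here that is correct.

The count after a flash contains maintained firing plus evoked spikes. For a small response, the mean count is N = B + G × F, where B is the preflash count, F is flash strength and G is gain. Hence G = (N − B)/F. The ratio S = G(last)/G(first) should be near one in a steady recording, provided the light level being revisited gives a reproducible gain.

That condition can fail when the revisited level is darkness. In On parasol cells of isolated peripheral macaque retina, dark gain falls a little short of peak gain, and background exposure narrows the shortfall. A ratio of dark gains can therefore exceed one without any drift.

This series begins and ends at 0.05 photoisomerizations per rod per second, where gain in these cells is reproducible and settles within seconds. No dark value enters S. Calculate it as usual, and accept recordings in which it matches one within trial-to-trial variability.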